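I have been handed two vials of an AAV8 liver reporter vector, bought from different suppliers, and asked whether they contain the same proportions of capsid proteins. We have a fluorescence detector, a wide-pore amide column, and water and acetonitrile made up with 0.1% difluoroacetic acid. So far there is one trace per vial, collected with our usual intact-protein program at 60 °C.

I should try 25 °C before comparing anything. Heating weakens HILIC retention, and in AAV2 the resulting overlap can move enough VP1 signal into VP2 to roughly halve their ratio, despite three visible, repeatable peaks. That guidance rests on little evidence and may not hold for AAV8. I'll therefore run one vial at 25, 45 and 60 °C with a shallow gradient, choose by VP1/VP2 resolution, and check recovery and carryover. Both vials then get that setting. If the pair won't separate and I lack independent confirmation, I'll compare their sum.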